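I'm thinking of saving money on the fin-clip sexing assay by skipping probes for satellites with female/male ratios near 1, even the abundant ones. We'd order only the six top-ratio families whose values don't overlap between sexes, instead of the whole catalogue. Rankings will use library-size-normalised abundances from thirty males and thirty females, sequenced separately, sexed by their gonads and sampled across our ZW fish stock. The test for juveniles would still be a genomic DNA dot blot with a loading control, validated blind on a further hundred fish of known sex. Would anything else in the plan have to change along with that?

A dot blot reports how much of a sequence is present per amount of genomic DNA loaded. Library-size-normalised abundance estimates essentially the same quantity, so the ranking is well matched to the eventual test.

Could an abundant family with a ratio near 1 still be useful? It might have a distinctive block on the W, masked by many copies elsewhere, and that could matter for chromosome imaging. A dot blot adds all those locations together, however, so both sexes would give similarly bright spots. A W-specific variant could also hide within such a family, but a general probe for that family would not distinguish it. Ordering the whole catalogue would not recover either advantage.

Might the top ratios be accidents of sampling? Thirty fish of each sex, sequenced individually, make complete separation by chance extremely unlikely, even across a large catalogue. Requiring no overlap also excludes families whose averages are driven by a few exceptional females. Sampling across the stock guards against a marker peculiar to one lineage, and gonadal sexing provides labels independent of the sequences.

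There remains a risk that a family separates well in read counts but poorly on a membrane, because its signal is faint or its probe cross-hybridises. Six candidates give some room for such failures, and adding probes with no sex difference would not remedy them. The loading control handles unequal DNA input, while the blind test on a further hundred fish measures whether the actual assay works. That test also offers a fair chance of exposing any common mismatch between genetic and gonadal sex.

Does using juveniles alter the reasoning? The target is inherited DNA, which is present in fin tissue before the gonads mature, and a shorter probe list introduces no new dependence on age.

Nothing else needs to change. Order the six top-ratio, non-overlapping families and carry out the dot blots and blind validation as planned.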